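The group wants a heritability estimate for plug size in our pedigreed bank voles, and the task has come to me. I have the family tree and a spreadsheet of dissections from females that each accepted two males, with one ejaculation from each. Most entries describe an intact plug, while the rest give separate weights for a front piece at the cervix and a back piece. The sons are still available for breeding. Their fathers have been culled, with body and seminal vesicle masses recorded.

Before fitting anything, I need a measurement that belongs to one animal. The two-piece entries look ideal, but the front piece can combine both males' material, with only some of the second plug in the back piece. Assigning them by order would credit one male with an unknown amount of another's output and distort the resemblance between relatives. The evidence for mixing is limited and gives me no correction factor.

I will preserve the weights and totals, set both individual masses to missing for those entries, and count the exclusions in my report. Intact plugs probably belong to the second male, although some could be fused. Confirming origin would have required feeding one male labelled lysine beforehand and analysing the plug by mass spectrometry.

The better course is to rest the sons for a week or more and weigh a plug from a single mating for each. When they are culled, I will check whether seminal vesicle mass predicts those weights. Only if it does will I use the fathers' gland masses, clearly identified as a proxy, in the pedigree analysis.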